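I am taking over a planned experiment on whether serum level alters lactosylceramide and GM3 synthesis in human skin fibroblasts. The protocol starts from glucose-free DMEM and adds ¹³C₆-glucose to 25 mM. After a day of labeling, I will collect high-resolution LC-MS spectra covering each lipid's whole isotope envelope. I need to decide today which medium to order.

Glucose-free DMEM would worry me with a galactose tracer. There, cutting glucose may reduce labeling, so I would keep 25 mM and count M+6 together with the larger M+12 signal. My tracer, though, is glucose itself, and it restores the full 25 mM. These cells will not be short of sugar, and regular DMEM would only dilute the label. Glucose carbon also reaches ceramide and sialic acid, giving different mass shifts, which the full envelopes already cover. I will order the glucose-free medium and follow the protocol as written.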